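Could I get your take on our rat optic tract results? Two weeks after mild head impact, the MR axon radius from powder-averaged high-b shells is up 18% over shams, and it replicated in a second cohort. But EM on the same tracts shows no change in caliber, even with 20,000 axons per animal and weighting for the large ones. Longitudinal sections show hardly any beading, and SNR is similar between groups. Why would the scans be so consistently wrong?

The scans may well be detecting a real change that isn't caliber. The model attributes all perpendicular signal decay at high b to water inside straight, impermeable cylinders, so anything that adds decay becomes radius. Given the fourth-power dependence, 18% means roughly a doubling of a very small apparent perpendicular diffusivity. Your controls make tail sampling, beading and noise unlikely, leaving these candidates:

- Reactive glia are my best bet, since the optic tract is prone to gliosis after mild impact. Water in thickened processes can survive moderate diffusion weighting and decay at the highest shells, mimicking large axons, though how much signal it contributes is uncertain. Stain for Iba1 and GFAP. If they track the radius, try a model that includes glial processes, which a soma compartment alone would miss.
- Axonal undulation adds displacement across the tract without changing caliber, and powder averaging doesn't remove it. Measure tortuosity in your existing longitudinal sections and simulate whether it could produce 18%.
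- Myelin or nodal damage could speed water exchange, which also steepens the decay. Rescore the EM for myelin loss and paranodal disruption. Shorter diffusion times should reduce this bias.

I'd start with the stains and existing sections, comparing each measure with MR radius animal by animal within the injured group, since pooling with shams can create a correlation by itself. Also refit without the lowest of your high-b shells, if you have enough. A shrinking group difference suggests contamination from cell bodies or residual extracellular water. If you fixed the immobile water fraction across groups, check how sensitive the result is to that value.

With two densely sampled shells at b ≥ 6 ms/µm² in vivo, also estimate the radius from the spherical variance (the norm of the second-order spherical harmonic coefficients). It must match the powder-average radius if one axonal compartment explains the signal. Average over coherent segments to an SNR around 100, and check that no plausible parallel diffusivity closes any gap. Glia should usually raise the powder-average radius more, so a wider gap after injury would support their role without proving it. Somas cancel from the variance but thick processes can still contribute, so even a rise in both radii needn't mean larger axons.

If you can scan again, vary the diffusion time at matched b and echo time. A true cylinder radius should stay constant, whereas exchange lowers the signal at longer times. If the MRI was in vivo, scanning fixed tracts before embedding also helps test whether fixation erased real swelling.

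Even without a mechanism, you can report a replicated increase in apparent MR radius with unchanged histological caliber, which is a useful finding about the measure's specificity.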